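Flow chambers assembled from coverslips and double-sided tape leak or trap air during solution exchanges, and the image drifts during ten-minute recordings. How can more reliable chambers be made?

Most leaks come from poorly bonded tape, and most bubbles from letting the inlet run dry. I'd build the chambers this way:

1. Start with clean, completely dry glass. Mount a No. 1.5 coverslip on a standard slide, which flexes much less than a second coverslip. If you use nitrocellulose, keep it thin and let it dry fully.

2. Lay two strips of permanent double-sided tape 3 to 4 mm apart, with clean edges and no wrinkles. With a 22 mm coverslip, this holds roughly 5 to 10 µl.

3. Rub over the tape with a pipette tip until the contact looks uniformly clear. For an inverted microscope, mount a long coverslip crosswise, with the channel running across the slide, to leave accessible loading ledges.

4. Exchange with three to five chamber volumes, adding liquid at the inlet while wicking gently with filter paper. Remove the paper before the inlet drop disappears, and incubate in a humid box.

5. Bring buffers to room temperature, since cold solutions release gas as they warm. Degas them if bubbles still appear mid-channel.

6. After the last exchange, blot the ends and seal them with VALAP or vacuum grease to stop evaporative flow. Clamp the slide and allow five to ten minutes for settling, with the microscope and any heater already warmed for an hour.

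If drift persists, record beads stuck to the coverslip. Beads moving together indicate stage or thermal drift, so check the clamps, block drafts and use them to register the movie. If they stay still while free particles stream past, check the seal. Focus drift is best handled with hardware focus lock.

If tape still leaks, substitute Parafilm strips, heated briefly on a hot plate until they turn clear and bond, before adding any protein. For many exchanges or exchanges during recording, use a commercial channel slide with a syringe pump, and tape the tubing to the stage.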